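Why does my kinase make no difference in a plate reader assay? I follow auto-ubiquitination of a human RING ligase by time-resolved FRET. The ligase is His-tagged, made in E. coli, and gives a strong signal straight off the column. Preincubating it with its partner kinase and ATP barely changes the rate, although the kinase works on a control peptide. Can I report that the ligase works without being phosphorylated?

Best answer: You cannot say that yet, because the ligase in both wells might carry phosphate. E. coli has Ser/Thr kinases and can apparently modify a recombinant protein enough to activate it, even one with no kinase domain. Your kinase would then have little left to do, whatever the detector. Evidence for this is limited, so test your own batch.

Save some untreated ligase. Incubate another portion with lambda phosphatase in its buffer with 1 mM MnCl₂ for two hours at 30°C, beside a mock lacking phosphatase. Repurify both, avoiding EDTA and heat, which can damage the zinc-binding RING. Split the stripped ligase between active and kinase-dead partner, each with ATP. Read equal amounts of every sample on the plate, and verify phosphate removal and return on a phospho-Ser/Thr blot normalized to the tag. Check that ubiquitination of the kinase is not contributing signal.

If phosphate and rate drop together and both recover with active kinase, phosphorylation probably promotes activity. If the rate survives verified stripping, your claim holds for this assay.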